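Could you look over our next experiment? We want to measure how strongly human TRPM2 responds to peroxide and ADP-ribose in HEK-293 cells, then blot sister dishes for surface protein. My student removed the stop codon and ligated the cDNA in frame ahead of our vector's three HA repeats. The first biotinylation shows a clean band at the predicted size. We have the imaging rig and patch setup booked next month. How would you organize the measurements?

Measuring this plasmid as it stands would badly underestimate the channel's activity. With triple HA at its C-terminus, human TRPM2 loses almost all of its peroxide response and much of its current, even at high ADP-ribose. Its size and surface delivery look fine, which is why your blot raised no alarm. Interference with the nearby NUDT9H domain is the probable cause. I would use the time before your booking as follows.

1. Have your student mutate the codon immediately following the first HA repeat to a stop. This matters more than anything else, because reducing the tag to one copy largely restores function. There is no evidence yet that a spacer would do the same.
2. Sequence the new clone. The channel should run in frame through the short junction into one HA, with the other two repeats beyond the stop.
3. Set up parallel dishes with the single-HA plasmid, untagged TRPM2 and a mock transfection. The latter two define normal activity and background.
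4. Load cells with Fura-2, collect a baseline and apply 10 mM H2O2. Compare the rise in ratio across all three groups.
5. Make whole-cell recordings with 0.2 mM and, separately, 0.6 mM ADP-ribose. Hold free pipette calcium constant, for example at 1 µM. Divide peak current by cell capacitance and report pA/pF. Expect robust currents from the shortened construct even at the lower concentration.
6. Biotinylate again, because surface detection with one copy still needs confirming. If you get a faint signal, adjust the antibody conditions or run more sample, and leave the repeats out.

The evidence does not establish that single-HA TRPM2 behaves exactly like wild type, so let your untagged control decide. If the two agree, use the new plasmid for all three assays. If responses stay weak despite a surface band, suspect that the tag still disturbs gating and take your functional values from the untagged channel.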